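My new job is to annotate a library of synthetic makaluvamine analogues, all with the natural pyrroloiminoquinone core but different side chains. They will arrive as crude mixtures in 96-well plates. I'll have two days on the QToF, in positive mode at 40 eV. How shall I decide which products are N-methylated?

I'll be identifying molecules by making them react, and reactions can stray beyond their intended target. I remember that a kinase meant to phosphorylate a peptide for crystallography probably hits its linker too, which then masquerades as the bound peptide.

My stray chemistry would happen in the collision cell. Natural methyl-free pyrroloiminoquinones can shed •CH₃ and CH₄, apparently by core rearrangement. I suspect these analogues will too, making failed methylations look successful.

So neither loss will count as proof. I'll run a known methyl-free analogue to test that suspicion, with makaluvamines I and A as references. For "putative N-methyl", I'll require an extra 14.0157 Da in both precursor and core fragments, checking that side-chain remnants can't explain it. Anything supported only by methyl loss stays unassigned.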